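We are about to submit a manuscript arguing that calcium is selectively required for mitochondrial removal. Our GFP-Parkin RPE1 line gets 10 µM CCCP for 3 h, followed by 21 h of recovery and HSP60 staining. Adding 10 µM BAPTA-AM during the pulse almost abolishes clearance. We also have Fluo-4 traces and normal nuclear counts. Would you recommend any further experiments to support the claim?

The word "selectively" is not yet supported. At your concentration, BAPTA-AM can halt the degradation route that all autophagic cargo shares, and neither Fluo-4 nor nuclear counts would reveal that. I would proceed as follows.

1. Load cells with vehicle or 2.5, 5 or 10 µM chelator exactly as for staining, with and without CCCP.
2. Add 200 nM bafilomycin A1 to one of two matched wells for about 2 h, then immunoblot LC3.
3. Normalize to a loading control and calculate flux = LC3-II with bafilomycin − LC3-II without. You need both lanes because a strong band can mean either more production or less breakdown.
4. Redo the HSP60 experiment at a dose that keeps flux near vehicle, counting cells that retain more than five mitochondria.

In your line, 5 µM is the likely choice. Accept the weaker phenotype, because it is the one you can interpret. Evidence for this window is thin, so inspect the size and uncertainty of any flux change, even a nonsignificant one. Should every effective dose also depress flux, these data cannot carry the selectivity claim.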